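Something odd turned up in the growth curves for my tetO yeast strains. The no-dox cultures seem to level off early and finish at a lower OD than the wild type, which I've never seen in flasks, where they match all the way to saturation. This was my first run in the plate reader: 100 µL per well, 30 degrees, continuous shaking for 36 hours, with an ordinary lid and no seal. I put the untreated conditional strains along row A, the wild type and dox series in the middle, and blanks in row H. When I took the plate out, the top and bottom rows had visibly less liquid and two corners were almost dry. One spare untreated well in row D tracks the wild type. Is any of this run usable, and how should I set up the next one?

Yes, the middle of the plate is probably usable, but discard row A. The early plateau is almost certainly an edge effect from evaporation, and both your row D well and your flasks say the untreated strains are fine.

Keep the interior wells that held their volume, and trust early growth rates more than final ODs. Row H dried too, so blank with its first few readings only. Treat the dox series as a pilot, since its only sound untreated control is one well of one strain.

For the next run:

1. Fill the outer 36 wells with 200 µL of sterile water or medium, and keep samples and blanks in the inner 60.
2. Use 150 to 200 µL per culture, starting from log phase at about OD600 0.05.
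3. Apply an optically clear, gas-permeable seal, or tape around the lid's edge. If the reader allows, keep the top a degree or two warmer to prevent condensation.
4. Scatter triplicates of each condition across the plate, including wild type with and without dox, and change the layout between runs.
5. Read every 10 to 15 minutes, and stop at 24 hours if the curves have finished.

Weigh the plate before and after for a quick check on evaporation. If depletion is slow, pregrow in dox so the phenotype appears before the wells saturate.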